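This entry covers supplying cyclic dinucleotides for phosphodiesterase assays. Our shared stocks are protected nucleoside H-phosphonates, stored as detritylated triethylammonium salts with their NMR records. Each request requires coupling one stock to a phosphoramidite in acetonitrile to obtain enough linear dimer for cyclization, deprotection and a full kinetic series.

Most people would just add activator, but no activator compensates for undissolved salt. If your protecting groups tolerate acid, proceed as follows.

1. To improve solubility, stir each mmol for 10 minutes with 12 mL dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane.
2. Neutralize with 18 equivalents of pyridine, evaporate, and dry by three acetonitrile co-evaporations.
3. Skip purification to retain pyridinium dichloroacetate, the probable activator.
4. Confirm dissolution in dry acetonitrile at 0.4 M, because supporting evidence is limited.
5. Couple with 1.3 equivalents of amidite at 0.1 M for 10 minutes without added activator.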